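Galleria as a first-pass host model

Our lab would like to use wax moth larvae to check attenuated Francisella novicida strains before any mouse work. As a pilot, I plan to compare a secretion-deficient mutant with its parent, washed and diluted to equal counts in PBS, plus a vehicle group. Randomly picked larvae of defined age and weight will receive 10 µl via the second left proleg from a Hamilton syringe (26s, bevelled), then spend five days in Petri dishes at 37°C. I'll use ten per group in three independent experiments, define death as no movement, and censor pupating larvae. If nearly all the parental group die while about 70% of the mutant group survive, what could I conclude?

The comparison rests on the two groups differing only in the bacterial genotype. Washing removes spent medium, matched counts and larval weights keep the challenge comparable, and 37°C is both tolerated by the larvae and relevant to a mammalian host.

One possible concern is death from injection injury or five days of warm incubation. A 10 µl proleg injection with this needle is routine, and healthy larvae usually suffer few losses, roughly 10% or less. The vehicle group measures this directly. Such losses could explain some of the mutant group's deaths, but they apply to both groups and could not create a survival gap of 60–70 percentage points.

Censoring could also mislead if healthier larvae pupated preferentially. However, the outcome amounts to about 21 survivors out of 30 against almost none. A large, uneven share of the larvae would have to pupate early to erase that difference, which is unlikely in animals matched for age and weight. The 30% mortality with the mutant is no contradiction either, since secretion-deficient bacteria remain viable and can still burden a larva when injected directly.

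Provided the vehicle group stays healthy, the result would show that the mutant is substantially attenuated in Galleria at this dose over five days, supporting a role for the secretion system in virulence. It would also show that the assay can separate an attenuated strain from its parent, making it a reasonable first screen. Complementation would tie the effect firmly to the mutated gene. The result would not establish complete avirulence or the degree of attenuation in mice, but the pilot is sound as planned.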